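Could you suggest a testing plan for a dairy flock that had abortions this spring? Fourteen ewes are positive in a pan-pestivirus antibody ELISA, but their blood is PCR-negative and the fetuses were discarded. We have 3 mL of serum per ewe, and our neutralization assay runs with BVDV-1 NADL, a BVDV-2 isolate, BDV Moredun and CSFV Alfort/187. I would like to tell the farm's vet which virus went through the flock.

Add genotype 2 classical swine fever virus (CSFV) before you run anything, preferably both Diepholz and Catalonia01. Sheep infected with a CSFV-related ovine pestivirus can neutralize genotype 2 strongly, yet neutralize Alfort/187, which is genotype 1, less well than border disease virus (BDV). Your four viruses could therefore give a convincing but wrong BDV diagnosis.

Keep those four, and also add a local BDV strain and, if obtainable, the Italian ovine pestivirus. Titrate everything in parallel to endpoint. For each ewe, take the highest titer within each species, without averaging genotypes, and divide the leader by the runner-up. Require a ratio of at least four and agreement among ewes.

Report probable BDV only if it also outranks genotype 2 CSFV. If genotype 2 exceeds BDV and BVDV at least fourfold, suspect a CSFV-related ovine virus and ask the veterinary authority to exclude CSFV itself, which these titers cannot do.

The evidence for this pattern is thin and its specificity is unknown, so collect future placentas, fetuses or weak lambs for sequencing.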